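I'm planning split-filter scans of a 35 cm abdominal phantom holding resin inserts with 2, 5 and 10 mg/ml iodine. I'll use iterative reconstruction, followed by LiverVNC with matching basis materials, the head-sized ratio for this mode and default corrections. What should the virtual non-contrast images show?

You are relying on a preset to carry a small-object calibration into a large object. That goes wrong when the preset describes a different substance from the one being measured, because it imposes the wrong response to size.

Calcium suffers this way. Its dual-energy ratio climbs with size in sequential 80/140 kV scans and drops in split-filter scans, so its trend needs measuring. The correction overshoots at abdomen size, leaving residual calcium and concentrations about a fifth low in sequential scans, and allowing saturation at either extreme in split-filter scans.

Your inserts, however, contain iodine, the very substance that the correction describes, and you are entering the head-sized ratio it expects. Keep those settings and go ahead. Expect all three inserts to look approximately like plain resin, with the iodine removed.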